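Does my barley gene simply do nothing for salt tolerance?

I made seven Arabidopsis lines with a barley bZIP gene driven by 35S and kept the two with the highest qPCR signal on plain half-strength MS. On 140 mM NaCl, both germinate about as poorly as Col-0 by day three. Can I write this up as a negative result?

**Best answer:** Calling it negative now could dismiss a protective gene, because even a 35S-driven transcript can fall sharply on salt. Sow all seven lines and Col-0 with and without 140 mM NaCl, and harvest three independent pools each at 48–72 hours. Calculate ΔCt as transgene Ct minus the mean Ct of salt-stable references. Retest the lines with the lowest ΔCt on salt, reporting retention as 2^−(ΔCt salt − ΔCt control). If expression drops across independent lines beyond replicate variation, suspect the construct and call the tolerance result inconclusive.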